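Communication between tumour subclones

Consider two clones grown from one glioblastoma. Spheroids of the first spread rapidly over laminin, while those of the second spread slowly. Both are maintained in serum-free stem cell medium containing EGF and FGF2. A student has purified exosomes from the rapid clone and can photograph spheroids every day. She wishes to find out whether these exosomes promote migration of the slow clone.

A control spheroid is already exposed to exosomes, because it secretes its own. It also sits in potent growth factors, even without serum. Its response may therefore be near a ceiling, where active donor exosomes would appear inert. The first experiment should accordingly reduce the recipient's secretion and ask whether donor exosomes restore migration.

1. Titrate the neutral sphingomyelinase inhibitor GW4869 in the slow clone. A reasonable starting range is 10–20 µM, but viability must hold for the entire assay.
2. Verify that vesicle release per cell falls. Other biogenesis routes persist, so expect a third or more to remain. If no tolerated dose lowers release, the design cannot answer the question.
3. Plate the following groups, all with equal DMSO.

| Treatment | Plain liposomes | Donor exosomes |
|---|---|---|
| Vehicle | A | B |
| GW4869 | C | D |

4. Supply exosomes from untreated donors at 10 µg/mL protein, at plating and every 48 hours. Maintain the inhibitor throughout.
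5. Photograph daily for up to seven days, dividing each migrated area by its value at time zero.
6. Calculate rescue, D − C, as the primary result. Simple addition is B − A, and inhibition is A − C. Where inhibition is clear, the fraction rescued is (D − C)/(A − C).
7. Test (D − C) − (B − A) across independent experiments to learn whether suppression exposed a response.

If D exceeds C while B resembles A, donor exosomes can sustain migration in cells short of their own. This establishes neither faster movement of untreated cells nor a property unique to the donor. For specificity, give inhibited spheroids an equal amount of the slow clone's exosomes.

Inhibition without rescue might reflect altered ceramide metabolism, so confirm genetically, for example by RAB27A knockdown. A mock isolate from cell-free medium, a proliferation assay and reduced growth factors are sensible, though unvalidated, checks. The design has narrow experimental support, and the ceiling remains a hypothesis. It matters less where addition alone works.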